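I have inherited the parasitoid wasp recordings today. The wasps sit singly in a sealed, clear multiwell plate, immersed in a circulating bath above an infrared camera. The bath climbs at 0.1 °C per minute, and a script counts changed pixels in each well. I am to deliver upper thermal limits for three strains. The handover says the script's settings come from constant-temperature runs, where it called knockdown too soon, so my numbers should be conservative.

I can't assume that. Missed twitches explain those early calls, but this plate spends hours in warming water, and one bubble after coma moves the last detection later. My limits are more likely too high. That cause is only inferred, and rigs differ, so I need the sign for this assay itself. I'll run dead wasps through a full ramp, reset the noise threshold, and watch any detections long after activity collapses. Then I'll hand-score some wells per strain and subtract those values from the script's. Until then, my numbers are only relative.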